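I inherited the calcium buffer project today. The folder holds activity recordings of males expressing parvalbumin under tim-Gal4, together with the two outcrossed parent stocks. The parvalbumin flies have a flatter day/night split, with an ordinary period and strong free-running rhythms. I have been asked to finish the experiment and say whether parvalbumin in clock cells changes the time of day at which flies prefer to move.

I should run parvalbumin beside two unrelated proteins, both driven by tim-Gal4, before giving it credit for anything. Simply expressing a protein with this driver can move activity between day and night. Neither control in the folder bears that load, so the entire flattening might have nothing to do with calcium. The healthy rhythms don't reassure me, because the artifact can leave those alone too.

I'll use UAS-lacZ and UAS-luciferase, in the same background and copy number as UAS-parvalbumin, and with the same vector and landing site if I can get them. Three driven genotypes, three outcrossed UAS lines and the outcrossed driver make seven. Parvalbumin isn't an enzyme, so there is no catalytic mutant to add.

At about 32 males each, I need 224 channels at once. I can't just compare new controls with the old files, because that would mix genotype with run. Everyone gets five days of light-dark followed by at least four of constant darkness.

From each fly I'll take mean daytime activity D and mean nighttime activity N and compute (D − N)/(D + N), keeping the two lighting conditions apart. I'll also plot D and N to see which one moves.

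My first comparison will be each reporter against its parents. That tells me which way the artifact goes here, and how far. I can't borrow a number, since the evidence covers only males with this one driver and gives no universal size.

Then comes the comparison that decides it, parvalbumin against each reporter, by ANOVA and Tukey's test. I need consistent differences from both and from its own parents, and I must check that the undriven UAS lines don't already differ that way.

If the reporters flatten the split just as much, I'll write that there is no evidence of a parvalbumin-specific effect. For now, my update will say that activity shifts and specificity is unresolved.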